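A polymerase screen is supposed to find the enzyme that makes the most RNA. Usually, everything goes into the mildly alkaline buffer developed for the standard enzyme, T7. Some newcomers work best in mild acid, however, so they look weak and get thrown away.

Chemists comparing light-driven catalysts can stumble too. They choose a solvent rich in DMSO to dissolve their iridium complexes. A rival catalyst, deazaflavin, oxidises that solvent and decomposes faster, although it works well in aqueous buffer. Each contest is held on one competitor's terms.

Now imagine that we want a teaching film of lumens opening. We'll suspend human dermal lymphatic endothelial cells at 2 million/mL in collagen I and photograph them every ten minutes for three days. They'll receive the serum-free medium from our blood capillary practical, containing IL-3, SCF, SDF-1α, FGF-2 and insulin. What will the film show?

Ask yourselves whom those conditions were chosen for. Whenever a setting is tailored to one subject, another may land well outside its working range. Our medium is the alkaline buffer or the DMSO, and our lymphatic cells are the disadvantaged rival. We should suspect a disappointing film, from which viewers might decide that these cells cannot make tubes.

The details have to come from observation. You get mostly cords, with few lumens, and they appear to dismantle themselves, perhaps through excess contraction and regression signals. Unlike the chemists, we can keep our original liquid and supplement it. As soon as the collagen sets, feed with the five factors plus 100 µM IBMX and 10 µM each of forskolin, SB239063 and tubacin. Replace it all at 48 hours, and keep filming to 72 to capture the open, branching networks.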